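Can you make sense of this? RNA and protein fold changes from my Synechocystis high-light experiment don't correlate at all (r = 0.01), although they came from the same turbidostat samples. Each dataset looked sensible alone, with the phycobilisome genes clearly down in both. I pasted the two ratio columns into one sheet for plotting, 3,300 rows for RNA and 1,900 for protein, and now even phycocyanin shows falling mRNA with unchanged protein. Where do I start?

Your rows are almost certainly misaligned. With 3,300 RNA values beside 1,900 protein values, each point pairs two different genes unless you matched them by identifier. Even identically sorted lists slip at the first missing protein. Phycocyanin is the giveaway, since it was down in the original protein table and pasting cannot change that. Look up cpcB (sll1577) in both originals and compare with your plotting sheet to confirm.

Then rebuild the table:

1. Go back to the original exports, keeping the identifiers with the ratios.
2. Convert both to one identifier, ideally the sll/slr style locus tags. UniProt can supply these for protein accessions, and the RefSeq annotation lists them as old locus tags. Gene names are too inconsistent.
3. Trim stray spaces, check for duplicates, and remove contaminants and decoys. Set aside protein groups covering several genes, such as psbA2 and psbA3, which encode identical proteins.
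4. Join by locus tag, using an inner join in R or Python. In Excel, with tags in column A and ratios in B, use =XLOOKUP(A2,RNA!A:A,RNA!B:B) from the protein sheet. Leave unmatched values missing, and check that blanks have not become zeros.
5. Make sure both columns are log2 of high light over control, then replot.

Most of your 1,900 proteins should find a partner, and the cpc and apc genes should sit together in the lower left quadrant. If far fewer match, inspect the unmatched identifiers for format differences.

Expect a positive but moderate correlation. If it stays near zero, check whether a column was sorted on its own in either source file, then remove low-count transcripts and poorly quantified proteins and try Spearman correlation. Samples taken soon after the light shift will also agree less well, because mRNA changes within minutes while stable proteins take generations to dilute. If you have a time course, compare early RNA with later protein.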